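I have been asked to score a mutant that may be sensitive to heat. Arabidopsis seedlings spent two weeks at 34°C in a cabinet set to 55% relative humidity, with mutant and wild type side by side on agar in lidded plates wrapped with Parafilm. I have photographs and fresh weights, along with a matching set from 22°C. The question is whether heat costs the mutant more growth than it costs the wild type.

Does the cabinet's 55% matter? It would for potted plants spending weeks above about 32°C, which need at least 80% humidity, probably because their leaves otherwise lose water faster than the roots replace it. These seedlings grew inside wrapped plates, though, where moist agar keeps the air close to saturation. The cabinet's dry air never surrounded their leaves, so I have no reason to repeat the run with a humidifier. I will analyze log fresh weight as usual, accounting for plate, and test the interaction between genotype and temperature.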